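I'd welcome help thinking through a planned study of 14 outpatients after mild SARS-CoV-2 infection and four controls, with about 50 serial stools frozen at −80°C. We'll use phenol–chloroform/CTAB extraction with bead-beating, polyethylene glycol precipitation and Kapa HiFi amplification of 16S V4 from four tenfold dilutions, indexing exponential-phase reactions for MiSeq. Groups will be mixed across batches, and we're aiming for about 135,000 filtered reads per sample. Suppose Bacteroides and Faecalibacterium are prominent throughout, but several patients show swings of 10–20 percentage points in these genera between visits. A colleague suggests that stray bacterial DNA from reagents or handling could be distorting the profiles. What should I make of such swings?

I would read those swings as real changes in the relative composition of the stools. Reagent or handling DNA is not a credible explanation for shifts that large.

Stool contains roughly 10¹⁰ to 10¹¹ bacteria per gram, so an ordinary extraction starts with around a billion genomes or more. Reagent background is typically many orders of magnitude lower. To move a dominant genus by 10–20 percentage points, contaminants would have to supply at least about a tenth of the amplified template. That happens in low-biomass specimens, but here it would take extreme dilution, and your series would expose it because successive dilutions would stop amplifying progressively later.

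The organisms also fit. Bacteroides and Faecalibacterium are abundant gut anaerobes, whereas reagent contaminants tend to be water and soil genera such as Ralstonia and Bradyrhizobium. Trace carryover between samples mainly affects rare taxa, and mixing groups across batches keeps batch effects from tracking infection. At 135,000 reads, counting error for these genera is well below one percentage point.

Plot each person's trajectory and compare visit-to-visit variation between patients and controls, treating the person as the unit of replication. Swings of this size also occur in healthy people with diet, transit time and the portion of stool sampled, and four controls give only a rough baseline. Report them as within-person variation in relative abundance, which may or may not be related to the infection.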